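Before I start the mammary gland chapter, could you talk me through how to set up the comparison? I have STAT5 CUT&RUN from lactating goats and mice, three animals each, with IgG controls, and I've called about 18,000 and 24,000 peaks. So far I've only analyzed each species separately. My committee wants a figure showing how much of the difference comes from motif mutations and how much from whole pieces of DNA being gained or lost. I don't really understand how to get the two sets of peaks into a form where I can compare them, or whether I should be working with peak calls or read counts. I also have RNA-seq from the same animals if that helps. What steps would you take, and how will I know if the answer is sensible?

Use peaks to choose regions and read counts to compare binding. Keep peaks found in at least two animals, take 200 bp around each summit, and map both ways with liftOver (start at minMatch 0.1, then repeat at 0.5). Also map them through an independently built multispecies alignment, such as Ensembl EPO mammals or Cactus with halLiftover. Each aligner misses regions another finds, so using only one would inflate your apparent DNA gain and loss. Both sources must match your assemblies.

Merge reciprocal matches from either source into one list and count each animal's fragments in its own genome, including where no peak was called. Test with DESeq2, normalising on shared peaks and starting at twofold change and 5% FDR. Scan both sequences with FIMO and the JASPAR STAT5 motif to see whether binding follows the better motif.

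Even regions that fail both alignments aren't automatically gains or losses. Check that their flanks align around a real insertion or deletion, then use human or rabbit on the mouse side, cow and dog on the goat side, and repeat annotations to infer direction. Distinguishing mouse loss from goat gain depends on those comparisons.

Plot one stacked bar per species showing shared binding, changed binding with motif change, changed binding with intact motif, DNA gain or loss, and unresolved.

Expect most binding to differ, but Csn2 and other casein sites should be shared. Motif disruption should be commoner at changed than shared sites, and the proportions should survive different thresholds and matched read depth. Check that the two alignments agree where both place a peak, and inspect flanking genes for some placed by only one. Use the RNA-seq to confirm comparable lactation states.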